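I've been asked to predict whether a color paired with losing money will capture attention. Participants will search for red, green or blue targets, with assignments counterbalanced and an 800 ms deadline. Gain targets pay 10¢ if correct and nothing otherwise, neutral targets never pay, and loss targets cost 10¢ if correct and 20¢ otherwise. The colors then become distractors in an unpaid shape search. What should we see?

Most people would ask whether red simply stands out, but counterbalancing spreads that across conditions.

What holds my attention is that the punished act is also the participant's best option. When every alternative costs more, a penalty can strengthen the very behavior it follows, because doing the thing still improves the outcome.

Here, finding the loss target saves 10¢, exactly what finding the gain target earns. So I expect both colors to slow the shape search about equally, probably because attending to each was reinforced. We would announce that losses attract attention without ever having made attention costly.

To ask that question, the loss has to fall on correct responses, with errors and timeouts scoring zero for every color. I'll propose that a correct loss response costs 10¢ on 80% of trials and earns 10¢ on the rest, with the odds reversed for gain. Then I'd expect 15 to 20 ms of slowing for gain relative to neutral, and little or none for loss, though the evidence is limited.

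My instinct says people will stop answering, but when told only that they can win or lose money, they largely carry on. Their accuracy for loss targets is somewhat lower, so I'll always present the color with the fewest correct responses. Afterward I'll ask why they won or lost, and test whether those who mention color show more loss capture, as deliberate withholding would predict.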